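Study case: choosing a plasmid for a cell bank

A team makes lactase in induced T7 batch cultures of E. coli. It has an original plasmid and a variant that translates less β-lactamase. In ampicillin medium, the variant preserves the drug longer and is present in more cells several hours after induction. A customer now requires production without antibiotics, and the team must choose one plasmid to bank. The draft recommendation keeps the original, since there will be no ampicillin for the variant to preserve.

Question 1. Do the data justify the recommendation?

They do not. The draft assumes that the variant works by prolonging selection, but its carriers also make less marker protein. That saving should not be dismissed just because lactase seems much more expensive to make. Ampicillin can be exhausted within a few hours with either marker, leaving most of production unselected. The variant could therefore keep its whole advantage in the customer's process, and the team would have discarded the more stable plasmid.

Question 2. What should the team do before choosing?

It should grow each plasmid with and without ampicillin, both with and without inducer. The induced, antibiotic-free pair is decisive, while uninduced cultures show whether expression drives loss. Samples are needed at induction, every few hours, and overnight, because late samples alone may find both cultures overrun.

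Retention equals colonies on selective agar divided by colonies on plain agar. The plates must kill the host while recovering all carriers, which may require 20 µg/mL ampicillin instead of 100 for the variant.

The team should then calculate the gain, variant minus original, in each medium. Finally, it should check its interpretation against the measured time that ampicillin exceeds the host's minimum inhibitory concentration. A half-life is an unreliable guide to that time.

Question 3. How should the outcome guide the choice?

If the gains are similar, the benefit is independent of selection, and retention favors banking the variant. Reduced burden is the probable explanation, although this comparison does not prove it. If the gain shrinks without ampicillin, only the remainder counts for this customer. If it vanishes, retention gives no reason to switch.

The team should also measure lactase yield at the intended harvest time. Better retention may bring no extra product, may merely postpone loss, and may not carry over to other proteins.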